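Check each sex before pooling place escape/avoidance data

In the place escape/avoidance test, the injured paw is stimulated in the dark chamber and the uninjured paw in the light. With a 1 g filament applied every 15 seconds for 30 minutes, vehicle-treated male C57BL/6J mice with spared nerve injury move increasingly toward the light, but females can show no detectable rise. Total time in light can hide this difference. Averaging across sexes could therefore dilute an analgesic's effect by including animals with no measurable avoidance to reduce.

One possible, untested explanation is that stimulation is not aversive enough to overcome the females' dark preference. Alternatively, early exploration of the light could mask female avoidance, and habituation alone could produce the male rise.

Whichever is right, check your vehicle animals first. Plot each mouse's percent time in light in six five-minute bins, by sex, and inspect starting values. Calculate its shift as the last bin minus the first. A sex passes if the confidence interval for its mean shift lies above zero. If it passes, compare treatments. Otherwise, show its data and report its drug effect as inconclusive. This check reveals whether the expected rise occurs, but not why.

Compare drug and vehicle shifts directly, with a confidence interval. This analysis is workable, but is not established as a better measure of aversion. Expect vehicle males to rise by roughly 15 percentage points. Size groups from pilot variability, because small groups can miss even a halving of that shift. To compare the sexes, test the sex-by-bin interaction in a repeated-measures mixed model, since shift scores alone can miss a difference.

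Before concluding that either sex does or does not avoid stimulation, compare stimulated with unstimulated injured mice of that sex. If stimulated mice shift clearly further toward the light, that supports avoidance, so measure shifts against unstimulated controls from then on. If not, first try a 4 g filament every 10 seconds, with prior training of two five-minute confinements per chamber. That protocol works in females with inflammatory pain but is not established after nerve injury. The stronger filament may also hurt the uninjured paw.

The missing female rise is known for one strain and protocol, 11 days after injury. Other protocols can detect avoidance with the sexes pooled, which does not establish it in each. Von Frey thresholds do not depend on chamber preference and can be pooled when the sexes respond similarly.

Pool avoidance data when both sexes show avoidance against controls and have similar starting preferences, shifts and drug responses. Otherwise, analyze them separately and compare treatments only in a sex that passes.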